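A quick look at a tissue-wide genetic analysis can suggest that only broadly active proteins control which DNA is open. Proteins confined to one cell type get missed, because variants disrupting their binding sites are swamped by unrelated ones. Testing each cell type's regions separately can bring them out.

Toxicity testing by bacterial heat output has a related weakness. An additive may spare early growth yet disturb a later phase, or shift maximal rate and apparent nutrient affinity in compensating directions. In each field, summarising unlike components muffles what happens to any one.

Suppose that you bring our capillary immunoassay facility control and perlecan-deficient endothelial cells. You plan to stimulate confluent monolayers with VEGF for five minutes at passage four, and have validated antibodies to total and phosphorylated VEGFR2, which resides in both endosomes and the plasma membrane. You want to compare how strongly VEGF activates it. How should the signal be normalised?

Your target is split between places with unequal access to the stimulus, so one denominator could obscure the effect. Endosomal receptors resemble the unrelated variants, while surface abundance and activation could compensate like the two growth parameters. Losing a matrix protein can alter surface abundance even when totals match. Should perlecan loss reduce it, phospho/total would understate activation, though we cannot predict that shift.

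We can't separate these pools computationally, so please supply vehicle and VEGF lysates plus material from matched unstimulated monolayers. Treat those with membrane-impermeable biotin, quench, lyse, and send both input and streptavidin eluate. We will measure vehicle-subtracted phospho/total (R), input receptor (T) and eluted receptor over a surface loading control (S), relative to control cells. Report R and S together with the per-surface index, R × T/S, calculated for each replicate.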